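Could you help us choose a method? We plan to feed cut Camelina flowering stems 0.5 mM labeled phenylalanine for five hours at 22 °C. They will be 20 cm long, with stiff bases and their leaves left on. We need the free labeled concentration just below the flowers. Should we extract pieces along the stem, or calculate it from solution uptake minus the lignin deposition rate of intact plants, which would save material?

Your calculation would give one name to everything left over. Such figures run high when they include other pools, especially if the procedure itself shifts material between them. Cysteine analysis offers an example: a capping reagent pulls cysteine out of a reversible complex, so the reported "free" amount includes some that was bound.

Your remainder would include label held lower down, sent to leaves or turned into other products. Any extra lignin made in response to feeding would land there too. You could conclude that the top is well supplied when little reaches it.

Arabidopsis gives good reason to suspect this. Its basal 2 cm holds about 20–30 times the free label concentration found higher up, despite uniform native pools. Capture by lignifying tissue is the likely explanation, and added phenylalanine appears to raise consumption. I can't promise the same profile in Camelina.

So extract the pieces. Rinse the stems, divide them into 2 cm lengths, and measure both labeled and unlabeled phenylalanine, assaying leaves and flowers separately. Calibrate widely at first, around 0.2–100 nmol/g, then adjust to the pilot value from just below the flowers.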